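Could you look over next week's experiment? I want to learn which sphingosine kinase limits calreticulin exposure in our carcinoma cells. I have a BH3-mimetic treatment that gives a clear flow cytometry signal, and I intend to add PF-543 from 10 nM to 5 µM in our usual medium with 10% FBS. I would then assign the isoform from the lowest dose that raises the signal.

Build the experiment around 5% delipidated FBS. Your usual serum carries sphingosine-1-phosphate, which may replace what inhibited SphK1 stops making, so a micromolar threshold there would not identify SphK2.

Rinse the cells a day after plating, then run your series in both delipidated and ordinary serum at 5%. Adjust the mimetics to a submaximal dose in each, and normalize to that medium's mimetics-only wells. A rise at 100 nM after lipid removal argues that blocking SphK1 suffices under those conditions. Evidence for the mechanism is slim, so include an albumin-bound sphingosine-1-phosphate add-back.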